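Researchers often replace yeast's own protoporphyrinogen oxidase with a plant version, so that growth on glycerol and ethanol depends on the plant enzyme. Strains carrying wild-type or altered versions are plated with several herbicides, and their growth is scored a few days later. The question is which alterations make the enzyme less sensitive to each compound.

Growth reflects only the herbicide that reaches the enzyme. If the internal concentration is a fraction f of the plate dose, inhibition requires at least roughly IC50/f, in practice often hundreds of times the IC50. Because f can depend on both compound and pH, calibrate each herbicide separately.

Titrate wild type twofold at pH 3 and pH 6, tentatively starting from 500 µM saflufenacil (better at 3) or 100 µM carfentrazone (better at 6). Compare variants where wild type barely grows. If nothing suppresses it, as can happen with fomesafen, survival cannot demonstrate resistance, so test enzymes or plants.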